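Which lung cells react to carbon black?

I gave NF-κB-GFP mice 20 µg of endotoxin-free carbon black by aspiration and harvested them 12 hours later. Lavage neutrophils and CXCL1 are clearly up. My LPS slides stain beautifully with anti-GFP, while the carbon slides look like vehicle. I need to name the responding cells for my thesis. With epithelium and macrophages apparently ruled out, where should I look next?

Neither is ruled out. Mild sterile stimuli can inflame a lung while leaving all its cells GFP-negative, probably through limited sensitivity. Your LPS slides validate detection of strong activation only.

Purify type II cells and neutrophil-free macrophages from carbon, vehicle and LPS mice, with at least four preparations each. Run qPCR for Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz, normalise to Actb and Hprt, and calculate 2^(−ΔΔCt) against the same population from vehicle mice. Wherever several genes rise reproducibly, you have a responder, even without any GFP.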